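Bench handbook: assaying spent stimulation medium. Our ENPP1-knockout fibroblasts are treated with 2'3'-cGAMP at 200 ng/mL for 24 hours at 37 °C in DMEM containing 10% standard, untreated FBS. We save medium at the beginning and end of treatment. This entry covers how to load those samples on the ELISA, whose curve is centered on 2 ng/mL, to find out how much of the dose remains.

1. Check the serum label. Charcoal-stripped FBS can lack cGAMP-hydrolyzing activity, leaving most of a dose intact overnight. This recipe uses untreated FBS, so expect the usual heavy loss to serum ENPP1, even with knockout cells.
2. Dilute starting samples 1:100, which brings them to the curve's center.
3. Load final samples neat, at 1:10 and at 1:100, because the extent of loss varies and little may remain.
4. Correct for dilution and divide the final concentration by the starting one to obtain the fraction left.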